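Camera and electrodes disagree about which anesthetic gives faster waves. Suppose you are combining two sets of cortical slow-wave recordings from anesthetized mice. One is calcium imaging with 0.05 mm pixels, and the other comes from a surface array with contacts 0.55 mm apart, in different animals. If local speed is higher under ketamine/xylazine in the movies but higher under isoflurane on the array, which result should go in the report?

Bring the movies stepwise to the array's spacing before choosing. In this kind of imaging, resolution alone can reverse the ranking, and matching spacing can bring the techniques into agreement. The supporting data are limited, so confirm it in yours.

1. Downsample by factors of 1 to 11, ending at 0.55 mm.
2. Repeat wave detection at each level, adjusting clustering parameters to the grid. Try local minima as well as phase crossings.
3. Compute v = 1/|∇T| from arrival times T. Chart speed, planarity, wave count and interwave interval by spacing and anesthetic, adding the array's values at 0.55 mm.
4. If the gap varies, test simulated plane waves of known speed at your frame rate and each condition's noise. Similar drift suggests timing noise, so first try a spacing that recovers their speed. Otherwise, fine structure is more probable.

Neither small pixels nor planar waves on the array establish true speed. If disagreement survives matching, examine dose, strain and detector differences. If it disappears, report agreement at 0.55 mm and a ranking that depends on scale.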